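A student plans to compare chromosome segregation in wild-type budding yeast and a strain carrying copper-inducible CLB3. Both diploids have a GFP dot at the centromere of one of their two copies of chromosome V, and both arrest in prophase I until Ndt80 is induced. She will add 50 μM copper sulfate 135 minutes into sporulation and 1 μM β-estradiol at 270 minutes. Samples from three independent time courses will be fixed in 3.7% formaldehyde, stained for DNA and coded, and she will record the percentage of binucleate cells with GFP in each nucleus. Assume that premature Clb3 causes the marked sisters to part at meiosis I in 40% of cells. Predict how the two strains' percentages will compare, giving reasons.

We can begin by drawing the one marked homologue as two green sisters. Normally they travel together at meiosis I, leaving one nucleus green and the other dark. If they part, both nuclei get a dot.

Could we mistake meiosis II separation for this? Binucleates do include cells that have entered meiosis II, but their sisters separate within the nucleus that already holds them. That gives two dots in one DNA mass, and then a tetranucleate cell. A false positive needs a late cell whose four masses are misread as two, in just the wrong grouping. That might add a few percent, but hardly forty.

We should also ask whether the denominators match, since Clb3 could change division timing. If affected cells lingered as binucleates, or passed through quickly, they would be over- or under-represented. Ndt80 induction synchronizes both strains, however, and sampling across the first division limits this bias. It could shift the estimate, but would not plausibly erase the contrast.

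We therefore expect GFP in both nuclei in roughly 40% of CLB3 binucleates, against nearly zero, or at most a few percent, in wild type, where sister kinetochores co-orient and centromeric cohesion survives meiosis I.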